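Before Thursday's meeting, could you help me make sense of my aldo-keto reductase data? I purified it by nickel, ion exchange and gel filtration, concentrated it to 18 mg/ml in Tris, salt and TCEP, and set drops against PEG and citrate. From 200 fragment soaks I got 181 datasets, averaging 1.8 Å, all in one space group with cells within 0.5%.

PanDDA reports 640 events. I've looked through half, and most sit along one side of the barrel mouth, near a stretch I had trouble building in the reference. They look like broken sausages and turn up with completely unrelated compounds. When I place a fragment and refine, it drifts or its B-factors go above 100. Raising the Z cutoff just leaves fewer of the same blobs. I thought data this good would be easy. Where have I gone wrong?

My best bet is that PanDDA is finding a mobile cofactor-binding loop. You don't mention adding NADP, though aldo-keto reductases often carry some through purification. An empty or partly filled site can leave that loop in different states across crystals. PanDDA flags departures from the average, so you get the same blobs with unrelated compounds, even with good resolution and matching cells.

Check the cofactor site in a dozen datasets, especially the phosphates. Density that is absent or varies with the loop supports this. A uniformly full site suggests inherent flexibility or a response to DMSO, so compare solvent controls and soak times.

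The likeliest fix is a new batch with saturating cofactor to order the loop. Unless you need that pocket, add 2 to 5 mM NADP+ before setting drops and keep it in the soaks. Seed from your current crystals if needed, and check for citrate in the active site, where it can block fragments. Collect 30 to 40 DMSO controls first and run PanDDA on them. If the loop still wanders, look for another crystal form.

To salvage what you can for Thursday, remove the doubtful fragments, rebuild the loop from the clearest datasets, and group crystals by local density, since the cells won't separate them. Rerun PanDDA on each group at the default cutoff, with at least 30 background datasets apiece. If they won't separate, try PanDDA 2, which selects comparable datasets for each crystal. Inspect compound-specific events first, and refine hits alongside the ground state, because full occupancy inflates a weak binder's B-factors.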